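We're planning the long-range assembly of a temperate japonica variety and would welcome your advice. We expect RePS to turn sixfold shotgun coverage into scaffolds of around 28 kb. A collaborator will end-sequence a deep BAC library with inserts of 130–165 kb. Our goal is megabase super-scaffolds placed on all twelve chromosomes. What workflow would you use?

BAC pairs come from reading the two ends of one long clone, so yours will connect scaffolds about five or six places apart. Used directly on a RePS rice assembly like this, they can nearly double its span, even from a deep library. The scaffolds in between probably form interleaved chains that treat one another's sequence as empty space.

Lengthen the scaffolds first. After plasmid scaffolding, obtain an indica draft of about 6x coverage; a fragmented one will do. Align it with yours, and join scaffolds that unique anchors place consecutively, with two or more pieces of evidence for each link. Transfer order, orientation and approximate spacing, but never indica bases. Keep those borrowed gaps out of genome size estimates.

Now add the BAC pairs and anchor to the map. Together, these steps give megabase super-scaffolds in broad agreement with it. Check marker order, and compare the span including gaps with an independent genome size.

Unless a BAC-only run shows normal span, most sequence placed and consistent local order, schedule the indica alignment ahead of BAC linking.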